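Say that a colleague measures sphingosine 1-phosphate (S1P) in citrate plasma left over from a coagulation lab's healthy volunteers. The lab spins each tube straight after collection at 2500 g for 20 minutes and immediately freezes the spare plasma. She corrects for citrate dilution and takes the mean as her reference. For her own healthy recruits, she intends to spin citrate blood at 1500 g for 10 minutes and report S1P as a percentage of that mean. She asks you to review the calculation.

The reference mean may not carry over to her recruits. It is tempting to regard the coagulation plasma as the cleanest and therefore the lowest in S1P. In fresh citrate plasma from healthy people, however, a long, hard spin reads slightly higher than a moderate one that clears most platelets. Her recruits could look low through preparation alone. Labs do not all find the same direction, and a moderate spin can leave plenty of platelets, so she should measure the difference herself.

1. Draw fresh citrate blood from several healthy donors. Divide each donation between 1500 g for 10 minutes and the reference protocol of 2500 g for 20 minutes.
2. Spin immediately, remove the plasma at once, and count its platelets. Store it at −80 °C until S1P is measured in both portions.
3. If the moderate spin leaves many platelets, repeat the comparison on fresh blood, this time re-spinning that portion's separated plasma at 15,000 g for 10 minutes before freezing. This removes nearly all platelets, and the repeat will show whether it changes S1P. If few platelets remain after the single spin, keep it as it is.
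4. Apply the same correction for the 10% citrate dilution to both sets of values.
5. For each donor, divide the result from her final protocol by the result from the reference protocol. Then calculate factor = exp(mean(ln(new/reference))).
6. Multiply the reference mean by that factor, whether it is below, equal to or above one.

She should not substitute 0.9 for a factor she can measure. That figure is only a guess for moving from a long, hard spin to a moderate one, worth considering only once counts confirm platelet removal.

If she cannot run the check, she should use one prompt, moderate spin, apply no factor, and compare her recruits only with identically prepared samples. Otherwise, she should report her percentages against the converted mean.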